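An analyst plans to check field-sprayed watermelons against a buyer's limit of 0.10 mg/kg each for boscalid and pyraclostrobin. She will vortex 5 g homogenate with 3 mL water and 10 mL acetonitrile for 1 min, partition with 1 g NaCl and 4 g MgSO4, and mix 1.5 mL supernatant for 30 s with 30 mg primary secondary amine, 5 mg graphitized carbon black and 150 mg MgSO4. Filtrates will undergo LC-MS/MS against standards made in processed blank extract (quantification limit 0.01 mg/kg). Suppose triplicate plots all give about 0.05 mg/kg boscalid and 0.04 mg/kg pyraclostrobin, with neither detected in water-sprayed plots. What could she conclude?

I picture a boscalid or pyraclostrobin molecule sitting in a fragment of waxy rind. For a minute it is swirled in acetonitrile and water. Could it stay trapped? Both compounds are neutral and fairly lipophilic, and finely homogenized melon offers almost no fat to hold them, so they should dissolve readily and follow the acetonitrile when the salts split the phases. Neither the brief warmth from hydrating magnesium sulfate nor an ordinary autosampler wait should degrade them.

Next come thirty seconds among the sorbents. The amine captures acids and sugars but has little grip on either fungicide. Carbon gives me more pause because it binds flat aromatic molecules, and standards made in processed blank extract correct for ion suppression but not for losses along the way. Still, neither molecule is rigidly planar, and 5 mg in 1.5 mL is a light dose, with solvent and pigments competing for its surface.

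How much would have to disappear? For true residues to exceed 0.10 mg/kg, recovery would need to fall below 50% for boscalid or 40% for pyraclostrobin. My rough expectation is 80% or better, which puts them at no more than about 0.06 and 0.05 mg/kg. A routine spike before extraction would document that.

I think she can conclude that both fungicides are present at four to five times the quantification limit, that the clean control plots point to the spraying as their source, and that the sampled melons meet the buyer's limit for each at this harvest interval.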